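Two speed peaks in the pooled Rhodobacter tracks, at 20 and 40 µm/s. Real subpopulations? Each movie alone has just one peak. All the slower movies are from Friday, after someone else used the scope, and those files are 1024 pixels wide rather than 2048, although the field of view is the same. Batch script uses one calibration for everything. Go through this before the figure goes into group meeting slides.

Almost certainly not. The peaks look like a calibration artefact. Half as many pixels across the same field means Friday's pixels are twice as wide, probably from 2×2 binning. Applying the 2048 calibration to those files turns 40 µm/s into 20, which also explains why each movie has only one peak.

Before making the slide:

1. Confirm the scale. Check the binning in the metadata and compare cell lengths, which should be about half as many pixels on Friday. Image a stage micrometer in both modes to establish which one the script's calibration belongs to. If it was for 1024, the true peak is 20 instead.
2. Check the timestamps, since binning can change the frame rate.
3. Make the script read pixel size and frame interval per file, and stop if either is missing.
4. Rerun Friday's tracking with size filters and linking distances converted to the right scale, since rescaling speeds alone leaves those wrong.
5. Overlay the distributions by movie and day before pooling.

The peaks should merge, most likely near 40 µm/s. Any remaining offset is a day effect, such as temperature or culture age, until shown otherwise. If there isn't time to rerun, show only the 2048 movies with their scale verified, and leave out the subpopulation claim.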